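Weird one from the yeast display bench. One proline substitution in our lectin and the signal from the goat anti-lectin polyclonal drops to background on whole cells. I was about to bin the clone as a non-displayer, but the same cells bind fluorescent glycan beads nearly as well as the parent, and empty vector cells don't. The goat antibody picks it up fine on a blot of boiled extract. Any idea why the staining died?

Keep the clone. Glycan binding that empty vector cells lack is good evidence that the lectin is displayed with a working binding site. Most likely the proline has changed the epitopes your antibody sees on the folded protein. A polyclonal can be dominated by one or two native epitopes, especially when yeast glycans and the fusion partner hide much of the surface, so one distorted loop can cost you most of the signal. The blot survives because other antibodies in the mix recognize linear stretches exposed by boiling.

The other serious possibility is that display has dropped a lot and the beads are hiding it. Beads are highly multivalent, so a small amount of lectin can capture them while being too sparse to stain. Prolines often destabilize proteins, and material retained in the ER would still give a good band in the extract.

The quickest way to separate these is to stain an epitope tag on the construct, ideally one at the lectin's free end, such as the C-terminal myc in the usual Aga2 setup. Run parent, mutant and empty vector together, and repeat the goat stain alongside to exclude a staining slip. A normal tag signal means epitope loss, whereas a weak one means poor display. Without a tag, and if it is an Aga2 fusion, release the surface protein from equal numbers of intact cells with DTT and blot it with the goat antibody. An upward shift that disappears with Endo H would suggest extra glycosylation is doing the masking.

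If it is epitope loss, use a tag to measure display from now on, and revisit any clones you binned on the goat stain alone. If display is low, try inducing at 20°C for 24 to 48 hours. Either way, titrate a soluble labeled glycan and normalize to display before concluding that the mutant's affinity matches the parent's.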